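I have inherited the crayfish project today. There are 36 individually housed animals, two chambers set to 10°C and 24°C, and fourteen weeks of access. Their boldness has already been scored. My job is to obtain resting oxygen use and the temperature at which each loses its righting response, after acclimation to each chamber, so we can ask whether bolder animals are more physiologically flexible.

Most people would split the animals and swap chambers monthly. But warm living and heat testing can leave tolerance elevated and metabolism depressed a month into the cold, without an evident effect the other way. Swapping would merely halve the average error and muddle my rankings. That pattern comes from killifish, so I should check it here.

I'll run the main group cold, then warm, alongside constant-temperature controls. A few animals will go in reverse, and I'll compare orders within each temperature. A gap only at 10°C would suggest that warmth lingers.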